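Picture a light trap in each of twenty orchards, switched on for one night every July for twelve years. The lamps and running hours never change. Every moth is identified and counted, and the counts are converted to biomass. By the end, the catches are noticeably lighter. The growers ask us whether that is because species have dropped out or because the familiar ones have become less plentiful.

Each catch arises from a lottery among the moths flying that night. Even an unchanging orchard would give you apparent departures and arrivals, so we need to know what chance alone produces.

You might shuffle moths between years, keeping each year's total. But suppose every species halved. Your shuffles would reproduce the entire drop, and subtracting them would leave nothing.

So stay inside one night. Deal its moths at random into two piles, A and B. Going from A to B, biomass of species unique to A is loss, that of species unique to B is gain, and the remaining change belongs to shared species. Do the reverse too. No time has passed, so no decline can hide here.

Now compare those same piles across years, A against A and B against B. Whole catches miss fewer species and would not match your baseline. Regress each component on years elapsed, with the same-night results at zero, and watch for movement away from them.

Piles cannot reveal weather effects on catching, and their likeness to real replicates is little tested, so run some paired traps.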